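When you test whether matrix-degrading enzymes help antibiotics kill biofilms, adding the enzyme can raise colony counts. In plasma clot biofilms containing Staphylococcus aureus and Pseudomonas aeruginosa, homogenized with detergent, DNase I raises S. aureus counts, including alongside gentamicin or ciprofloxacin. Cellulase and α-amylase also raise them. Comparing only antibiotic with antibiotic plus enzyme could therefore make you discard a useful enzyme.

In these clots, DNase I degrades extracellular DNA and releases single cells from S. aureus clusters. This probably explains the rise, because a clump and a single cell each yield one colony. Shrinking plated clumps from ten living cells to two would completely hide an extra 80% kill. However, hidden killing is not established, and S. aureus may instead really survive or grow better as its competitor declines.

Expect the rise in this model and plan for it. With other clustering staphylococci or biofilm models, include the following inexpensive controls anyway.

Run untreated, enzyme-only, antibiotic-only and combination arms, counting each species separately. Include cells released into treatment fluid and rinses, washed free of antibiotic. Report counts per whole biofilm, since any loss of mass inflates counts per gram. The enzyme-only arm shows whether the enzyme shifts counts, but not why, even with images of the biofilm. Do not simply subtract that shift, because you could erase real growth.

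Direct comparison remains right when the plated suspensions are equally dispersed in every arm. It also shows a benefit against any species whose counts, including released cells, clearly fall below those with antibiotic alone, since splitting clumps cannot cause a fall. Adding DNase I to antibiotics lowers P. aeruginosa counts per gram of rinsed clot even though its microcolonies break up.

Before interpreting equal or higher counts, check the suspension you plate. Split a washed homogenate from a biofilm that received no enzyme, give the halves enzyme or buffer too briefly for growth, then examine both microscopically and plate them. If both have few clumps and similar counts, treat higher counts in your experiment as probably real. If clumps persist, try stronger dispersal. If clumps shrink and counts rise, your processing undercounts. The first remedy to try is then a brief digestion or mild sonication of washed samples from every arm. Confirm that this step does not kill already dispersed cells, and judge the enzyme by counts from suspensions with matching clump sizes.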